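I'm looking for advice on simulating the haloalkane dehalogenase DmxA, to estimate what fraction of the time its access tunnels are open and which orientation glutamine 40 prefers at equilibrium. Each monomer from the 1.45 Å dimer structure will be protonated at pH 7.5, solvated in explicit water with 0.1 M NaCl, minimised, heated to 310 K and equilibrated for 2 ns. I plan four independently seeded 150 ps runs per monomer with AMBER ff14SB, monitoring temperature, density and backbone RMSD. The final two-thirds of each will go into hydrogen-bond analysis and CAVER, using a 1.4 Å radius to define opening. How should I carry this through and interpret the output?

These runs cannot give you either the equilibrium open fraction or the preferred orientation of glutamine 40. They will mostly describe fluctuations around the starting structure, so you need much longer sampling.

You would analyse 100 ps per run, or 0.8 ns altogether. A buried, hydrogen-bonded glutamine can take nanoseconds to microseconds to reorient, and the side-chain and helix movements that gate tunnels span similar times. Estimating populations requires many transitions in both directions. The 2 ns equilibration does little to erase the starting state, and different seeds can agree simply because all remain trapped there. Stable temperature, density and RMSD would not reveal this. CAVER may show flickering across 1.4 Å, but that would mainly reflect local vibration.

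As a rough starting point, run several replicates of 200–500 ns each, beginning from different Gln40 rotamers, including the flipped amide. Simulate the dimer too, unless you can establish that removing the partner leaves the tunnels unaffected. Track the Gln40 dihedrals, its hydrogen bonds and each tunnel's bottleneck radius, discarding the initial relaxation.

Report populations only when you see repeated transitions and different starting states converge, with uncertainties calculated across replicates. Check how the open fraction changes with cutoffs slightly either side of 1.4 Å. If transitions remain rare, use metadynamics or umbrella sampling on the relevant coordinates, and reweight before calculating populations.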